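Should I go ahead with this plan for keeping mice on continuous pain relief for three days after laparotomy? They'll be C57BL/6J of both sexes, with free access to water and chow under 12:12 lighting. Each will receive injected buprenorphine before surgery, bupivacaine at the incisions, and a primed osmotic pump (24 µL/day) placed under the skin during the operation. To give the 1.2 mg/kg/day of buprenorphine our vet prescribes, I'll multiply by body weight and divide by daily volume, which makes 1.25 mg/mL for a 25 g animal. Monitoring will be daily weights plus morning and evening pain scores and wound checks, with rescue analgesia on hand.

A 25 g mouse prescribed 1.2 mg/kg/day needs 0.030 mg daily. Dividing by 0.024 mL/day gives 1.25 mg/mL, so the arithmetic holds. Females will generally be lighter than males of the same age, but calculating from body weight already accommodates that difference.

At the first incision, the animal has injected buprenorphine in its circulation and bupivacaine at the wound. The first possible gap comes as it wakes and these wear off over the following hours. An unprimed pump could leave that interval poorly covered, but this one is primed and delivers from about the time of implantation. Drug from the pump therefore accumulates while the injected dose declines. Cooling under anaesthesia could briefly slow the pump, although this coincides with the strongest cover from the injection.

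Back in its cage, the mouse may eat and drink little, and it will sleep through much of each light phase. That would produce troughs if the drug came in water or food. Here, delivery is driven by tissue fluid entering the pump and continues at about 1 µL per hour whatever the animal does. Three days consume 72 µL, within the capacity of standard pumps with this flow rate.

By the second day, some weight loss is likely. Even a ten percent fall would raise the dose only to about 1.33 mg/kg/day, a small shift given buprenorphine's wide safety margin. Reduced appetite and slowed gut movement remain risks, and daily weighing should reveal a meaningful effect. As the mouse resumes grooming, it may disturb the incision or pump pocket, which the twice-daily wound checks would show. A failed pump or an unusually painful recovery should appear in the pain scores, with rescue analgesia available in either case.

Each stage from incision to the third day thus has a source of analgesia, and the remaining risks are already monitored. The plan should go ahead as written.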